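When you find nothing, could you simply have arrived late? Consider monkey blood cells stained for interferon. They must be stopped from secreting it, since anything already released goes unseen. Sooty mangabeys respond quickly and briefly, so delaying that step can make a real response look absent.

Or consider dog stem cells forming blood. The desired progenitors emerge around day seven and can disappear two days later, so a schedule borrowed from human cultures misses them. The reason for that timing is unknown. These cases share a pattern, a window that closes before anyone looks.

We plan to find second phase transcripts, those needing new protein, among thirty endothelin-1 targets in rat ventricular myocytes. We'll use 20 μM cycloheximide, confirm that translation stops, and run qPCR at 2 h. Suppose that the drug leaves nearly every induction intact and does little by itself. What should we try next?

Such a negative result would describe one moment in a changing response. Effects that peak and recover can look small or absent if measured late. Our equivalent of the interferon or the progenitors is the gap between cultures with and without the drug. That gap can close, probably because cycloheximide activates stress kinases and removes feedback repression. Giving up now could mean calling our second phase transcripts immediate early.

Keep the dose and move the harvest forward. Equal induction at 2 h leaves the class open, even with that quiet drug-only control. Map the response to endothelin-1 at 0.5, 1, 2 and 4 h. Then repeat the untreated, stimulus, drug and combined conditions from each transcript's first rise, typically at 1 and 2 h. Any that lose 20–80% of their induction early are probably second phase, however completely they recover.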